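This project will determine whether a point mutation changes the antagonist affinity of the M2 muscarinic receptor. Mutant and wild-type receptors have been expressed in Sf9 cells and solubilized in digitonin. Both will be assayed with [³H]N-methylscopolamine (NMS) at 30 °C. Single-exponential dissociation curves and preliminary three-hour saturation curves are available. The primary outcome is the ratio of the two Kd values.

Each saturation point reflects both ligand association and any change in the sites during incubation. In the wild-type preparation, binding crests near 20 minutes and then subsides, remaining constant between 9 and 21 hours. Sites appear to move slowly to lower affinity, although the mechanism is unproven. Neither single-exponential dissociation nor a Hill coefficient near 1 excludes this. Stopping at five dissociation half-lives could therefore make a difference in settling speed look like a difference in Kd.

We will allow about 15 hours for wild type, expecting a Kd near 10 nM, and establish the mutant's timing independently. Both preparations will pass through these steps.

1. We will record specific binding at concentrations under, around, and over Kd, at short intervals through the first hour and at 3, 6, 9, 15, and 21 hours, regardless of any early leveling.
2. Traces that overshoot will be fitted to B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t). Here P is the plateau, A is the declining amplitude, and k_fast and k_slow describe the rise and fall. P will remain free, because setting it to zero presumes that all binding disappears.
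3. We will estimate the fractional excess at times beyond the peak as (A/P)·exp(−k_slow·t).
4. A decline that stops above zero will be taken to favor redistribution. Persistent loss will be treated as possible inactivation.
5. The final incubation time will lie within the observed plateau at every concentration.
6. Time-course endpoints must agree with an independent saturation curve measured at that time.
7. Because a labile subpopulation could also leave a plateau, doubtful cases will receive saturating NMS late in the incubation. Recovery will indicate that the sites remain functional.

Only plateau measurements will enter the Kd ratio. Capacities will be reported as NMS sites, since another radioligand may label a different number.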